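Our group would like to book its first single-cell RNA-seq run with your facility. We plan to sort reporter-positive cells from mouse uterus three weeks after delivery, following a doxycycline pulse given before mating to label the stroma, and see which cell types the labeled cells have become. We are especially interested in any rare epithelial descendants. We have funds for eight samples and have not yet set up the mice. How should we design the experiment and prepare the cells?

We'd suggest a small pilot before booking, because rare epithelial cells could be labeled by doxycycline-independent recombination during pregnancy and repair. Check sections and flow profiles from about three mice each: just after the pulse, postpartum after the pulse, and postpartum without ever receiving doxycycline. If either control shows comparable epithelial labeling, you need a tighter driver. Allow at least two weeks of washout before mating.

For sequencing, use four pulsed postpartum mice, two pulsed age-matched virgins and two no-dox postpartum mice, with one animal per sample. Match estrous stage and spread groups across processing days.

Mince the uterus and digest with collagenase and DNase for 30 to 45 minutes at 37°C, followed by brief TrypLE treatment to separate epithelial sheets. Rehearse this to confirm epithelial recovery. Sort live, reporter-positive singlets through a 100 micron nozzle, staining for EpCAM and CD45. Enrich the EpCAM-positive fraction and record its original frequency. Include separately hashtagged reporter-negative cells as a reference, especially where no-dox yields are tiny.

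Bring cells promptly on ice in PBS with 0.04% BSA, ideally at 700 to 1,200 per microliter and above 85% viability. Target about 5,000 per sample, since stromal-epithelial doublets mimic transitional cells. Please send us your reporter details for the alignment, and fix part of one horn to confirm any descendants in place.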